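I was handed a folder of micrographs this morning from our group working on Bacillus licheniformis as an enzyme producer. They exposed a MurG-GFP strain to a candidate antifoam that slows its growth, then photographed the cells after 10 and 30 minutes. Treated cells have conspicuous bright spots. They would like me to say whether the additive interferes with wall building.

Such spots can arise when fluid membrane domains cluster and carry MurG along. In B. subtilis, depolarization by valinomycin does this, and lipid II binders also give large foci, so spots alone cannot implicate wall synthesis. I need to score the remaining signal. Surviving small foci would resemble valinomycin, their disappearance vancomycin, and cytosolic fluorescence nisin. These qualitative patterns may not transfer between species, so I will request all three controls in our organism. My verdict will wait for depolarization tests and a check of whether unclustered, membrane-bound MreB still moves.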